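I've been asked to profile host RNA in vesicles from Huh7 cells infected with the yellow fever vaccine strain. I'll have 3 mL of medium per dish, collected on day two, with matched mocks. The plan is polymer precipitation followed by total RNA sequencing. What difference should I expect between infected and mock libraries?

I'd be naming everything in a pellet after one of its ingredients. Whenever recovery stands in for location, bystanders inflate the contents. Ground-up lymph nodes do this: bacteria lodged in the capsule grow on the plate and get counted as having entered the immune tissue.

My bystanders are virions, present on the infected side only. I expect viral reads, reduced host depth and possibly virion-associated host RNAs masquerading as induced vesicle cargo.

West Nile virions are known to break down under heat that vesicles can survive. Yellow fever may behave likewise, but I need a pilot. I'll add RNase A at 1 U/mL to clarified medium, heat at 56°C for an hour, spin at 3,000 × g for 15 minutes and precipitate the supernatant. Untreated and heat-only aliquots go alongside, since heating by itself can remove infectivity yet leave viral RNA. If the full treatment gives no plaques or viral RT-PCR signal, and RNA-containing vesicles remain, I'll apply it to every dish, mocks included.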